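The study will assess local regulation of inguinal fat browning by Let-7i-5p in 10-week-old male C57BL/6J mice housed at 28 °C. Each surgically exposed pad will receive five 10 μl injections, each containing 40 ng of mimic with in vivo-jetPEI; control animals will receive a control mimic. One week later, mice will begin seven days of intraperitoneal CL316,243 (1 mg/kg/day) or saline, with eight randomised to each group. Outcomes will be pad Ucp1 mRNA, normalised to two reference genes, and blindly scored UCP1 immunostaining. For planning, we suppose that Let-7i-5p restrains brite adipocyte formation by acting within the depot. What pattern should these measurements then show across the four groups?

I start with what the readouts reflect: Ucp1 mRNA and staining track how many brite cells a pad contains and how strongly they express the gene. At 28 °C, both should be low without CL316,243, leaving little for the mimic to suppress.

Could escaped mimic act systemically? Each pad receives only 200 ng, or 400 ng per mouse if both are injected, roughly a hundredth of typical systemic doses with this carrier. Even substantial leakage would leave other tissues far less exposed than the pad, so I consider that unlikely. Unchanged interscapular Ucp1 would provide reassurance.

Surgery and PEI could inflame the pad and alter browning, but control-mimic animals share those effects. I also wonder whether the mimic lasts long enough. It will decline over two weeks, but loaded small RNAs can remain active for days to weeks in slowly dividing cells. Together with patchy delivery, that makes me expect partial suppression.

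I would therefore predict low Ucp1 mRNA and sparse staining in both saline groups, perhaps slightly lower with Let-7i-5p. Control mimic plus CL316,243 should give the highest mRNA and plentiful UCP1-positive multilocular cells. Let-7i-5p plus CL316,243 should give clearly less of both, probably remaining above saline levels. The key result is a smaller drug-induced rise with Let-7i-5p. If it had no restraining effect, the two stimulated groups would brown equally.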